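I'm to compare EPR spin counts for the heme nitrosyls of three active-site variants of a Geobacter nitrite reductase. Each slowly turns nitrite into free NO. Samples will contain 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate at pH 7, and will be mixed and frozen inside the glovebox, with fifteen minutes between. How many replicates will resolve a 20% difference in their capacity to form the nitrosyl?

Oxygen is the usual source of scatter, but these tubes never leave the box unfrozen.

What bothers me more is that I'd be counting something that keeps coming apart, with very little on hand to rebuild it. The level of such a species reflects a balance of formation and loss, and sinks as the supply is spent. Repeating the measurement only defines that low level more precisely.

Here, every NO that leaves costs another electron to replace, and I have two equivalents of dye. A leakier or slower variant could pass for one with fewer competent sites. In cytochrome c nitrite reductase variants known to behave this way, such a mixture gives a third to a half of the attainable signal. Their nitrosyl can also take over an hour to build, probably because slow departure of the proximal ligand pulls an unfavourable reduction along. For my proteins, both are suspicions to settle before I choose a sample size.

The remedy is a large excess of free NO after reduction, to push dissociation backward. I'll incubate for 30 minutes, add DEANO to 1.8 mM from a 20 mM stock in anaerobic NaOH at pH 11 or above, and cap. Sixty more minutes is my starting guess, to be adjusted by following each variant's heme spectrum to its plateau at 10 µM with the same ratios. Against a matched tube frozen before the donor, a leaky variant should gain intensity with little change of shape. I'll then calculate the replicate number from the scatter among donor-treated samples frozen at their plateaus.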